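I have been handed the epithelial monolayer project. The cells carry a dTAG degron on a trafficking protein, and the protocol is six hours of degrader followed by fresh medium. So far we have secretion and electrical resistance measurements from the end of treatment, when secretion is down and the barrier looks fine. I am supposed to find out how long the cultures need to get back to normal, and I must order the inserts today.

Most people would start by following secretion alone, since that is what broke. But the protein may stay low after washing, and the barrier may simply take longer to fail. It could weaken while secretion improves.

I will first time each function's decline under continuous degrader. Then I will repeat the pulse and measure protein, secretion and resistance at removal, 24 hours and 48 hours, beside equally old controls. If protein stays low for longer than the barrier takes to fail, I should anticipate a late drop. I need inserts for both series.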